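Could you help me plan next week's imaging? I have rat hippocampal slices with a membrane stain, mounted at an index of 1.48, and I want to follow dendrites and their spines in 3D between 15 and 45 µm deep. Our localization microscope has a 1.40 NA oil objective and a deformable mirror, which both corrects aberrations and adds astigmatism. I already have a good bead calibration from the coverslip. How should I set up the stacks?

Astigmatic spots lose ellipticity with depth, even after correction, because uncorrected higher-order spherical aberration keeps growing. Your bead setting could therefore compress z until the planes no longer join. Plan on increasing the amplitude with depth so that your calibration stays valid.

First, simulate spots from 15 to 45 µm, preferably vectorially. At depth d, use the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where ns is 1.48, ni is your oil's index and ρ is normalized pupil radius. Refocus and subtract your mirror's corrected modes, leaving the rest in.

Second, try a range of astigmatism amplitudes and fit the simulated spots. For each depth, keep the amplitude whose width difference, wx − wy, best tracks your bead curve.

Third, at each site, measure depth, pre-correct spherical aberration, optimize on blinking molecules and add that amplitude. Confirm that spots stretch in perpendicular directions on either side of focus.

Finally, record overlapping planes, correct drift and focal shift, and merge. Avoid going much beyond 50 µm, where background fluorescence limits correction and detection.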